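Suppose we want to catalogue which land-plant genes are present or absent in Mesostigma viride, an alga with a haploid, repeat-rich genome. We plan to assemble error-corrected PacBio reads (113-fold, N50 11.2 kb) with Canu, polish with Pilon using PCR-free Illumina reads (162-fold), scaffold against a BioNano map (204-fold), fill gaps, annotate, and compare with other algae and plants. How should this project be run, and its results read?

If I imagine this catalogue proving wrong despite excellent assembly statistics, the likeliest error is a gene called absent that the alga actually has. Could the assembly have lost much of the gene space? With 113-fold long reads and a haploid genome, random gaps should be negligible, and there are no divergent alleles to untangle. Repeats longer than the reads will break contigs and may collapse tandem copies, but that mostly affects copy number. The optical map cannot see small omissions, but the PCR-free Illumina reads sample the genome independently. A large loss would leave many single-copy k-mers missing from the assembly, so I think it both unlikely and easy to detect.

Working back to a step those checks cannot see, I reach annotation. A divergent gene can be assembled perfectly and still be missed by the predictor or homology search. Completeness scores would look fine because they use conserved genes. That will probably affect some individual families without changing the broad picture. For important absences, I would search the translated assembly and unassembled reads with sensitive protein profiles.

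I also wonder about false presences from bacteria in the culture. These should mostly stand out by coverage, composition and failure to join algal scaffolds, and an axenic culture makes the risk small.

I would run the project as planned, checking k-mer, transcript and conserved-gene recovery, masking repeats carefully, and annotating with RNA sequencing and protein homology. I expect a nearly complete gene catalogue, with remaining gaps mainly in repeats. I would accept presences supported by gene trees and algal flanking sequence, and treat absences that survive direct searches as well supported for this strain. Chlorophytes and other streptophytes will then help distinguish loss in Mesostigma from later origin on the way to land plants.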